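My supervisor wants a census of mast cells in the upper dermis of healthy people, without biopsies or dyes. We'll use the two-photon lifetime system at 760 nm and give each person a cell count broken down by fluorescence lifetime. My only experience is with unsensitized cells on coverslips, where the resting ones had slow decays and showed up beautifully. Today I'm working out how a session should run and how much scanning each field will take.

In living dermis, short-lifetime mast cells give about 2.5 to 2.7 times as many photons as long-lifetime ones. That is backwards from my coverslips, and nobody knows why. A field could therefore look well exposed while many slow-decaying cells go unnoticed. Sensitized cultures or frozen sections won't serve as a rehearsal, since their reversal is much weaker.

1. I'll choose a safe power and hold it, along with the emission band and binning. The signal is quadratic in power, so a change would spoil my calibration.

2. I'll gather pilot cells around capillary loops, 80–120 µm below the surface. Candidates should be granular and about 10 µm in diameter. Barely visible round cells in spaces in the collagen second-harmonic signal deserve as much attention as bright ones.

3. I'll fit two components and weight their lifetimes by amplitude: τm = (a1τ1 + a2τ2)/(a1 + a2). Under 800 ps counts as short and over 1,000 ps as long, until my distribution suggests otherwise. Values around 1,600 ps may be elastin. Shape and granularity will help exclude macrophages and dendritic cells, though imperfectly.

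4. I'll compare the groups at equal depth and let the long-lifetime cells set both the detection cutoff and the clock. Exposure is pilot duration multiplied by required photons over their binned pilot photons. If bright cells only just reach my target, the dim ones need almost triple the time. Tripling the binned area is an alternative, at the cost of detail.

5. I'll image some fields again, for longer and with a more permissive cutoff. If the long-lifetime share climbs, my census was incomplete and the settings need another round.

The ratio isn't established across instruments, wavelengths, darker skin or sites beyond the forearm, so I'll repeat step 4 whenever those change. My table will say "long lifetime" and "short lifetime", because these images can't prove degranulation.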